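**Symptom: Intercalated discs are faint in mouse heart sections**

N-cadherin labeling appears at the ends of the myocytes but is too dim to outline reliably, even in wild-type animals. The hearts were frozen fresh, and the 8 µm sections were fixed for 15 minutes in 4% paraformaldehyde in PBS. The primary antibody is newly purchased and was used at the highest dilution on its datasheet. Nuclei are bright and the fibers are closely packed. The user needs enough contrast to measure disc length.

The usual first move is to titrate the primary antibody, and it is the right one in this case. Fixation deserves the blame when hearts have spent a night in paraformaldehyde, or in glyoxal containing acetic acid, since either can leave discs barely above background. Plain 3% glyoxal in PBS is the starting remedy for such overnight preparations. These sections had only 15 minutes in paraformaldehyde and no acid, a treatment that generally preserves useful N-cadherin staining. Keep the fixation and work on the labeling.

1. Confirm that the antibody recognizes mouse N-cadherin and is suitable for immunofluorescence. Check that the secondary matches its host species and that the microscope filters suit the dye.
2. Cut adjacent sections from one wild-type heart and fix them as before.
3. Wash in PBS, permeabilize as usual, and block for an hour. If the primary was raised in mouse, also block endogenous mouse immunoglobulin.
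4. Prepare the current antibody concentration and others two, four and eight times as strong. Reserve one section for secondary antibody alone and, if possible, another for a primary known to work.
5. Incubate overnight at 4°C in a humid chamber so that nothing dries out.
6. Wash three times, apply the secondary for an hour in the dark, wash again and mount.
7. Set the exposure on the brightest slide without saturating it, and use that exposure throughout.
8. Draw line profiles across several discs per section. Divide each peak by the neighboring valley, and choose the lowest concentration at which this ratio levels off.

If all dilutions stay dim while the known antibody works, replace the new primary. If the known antibody also fails, check the secondary and the light path. Once the discs are clear, stain all experimental sections under the chosen conditions.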